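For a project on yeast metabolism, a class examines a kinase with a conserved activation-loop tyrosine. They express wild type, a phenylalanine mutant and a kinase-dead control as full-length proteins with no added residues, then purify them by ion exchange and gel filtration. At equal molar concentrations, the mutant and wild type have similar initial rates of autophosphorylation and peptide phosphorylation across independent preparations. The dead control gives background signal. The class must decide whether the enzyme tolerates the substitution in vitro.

**1. When can a purification construct make such a comparison misleading?**

The risk arises when the kinase is made as a fusion. An activation-loop mutant may work when joined to MBP yet barely work when joined to GST, although wild type tolerates either partner. A verdict from one fusion therefore calls for a second tag and, ideally, untagged protein.

**2. Does the class need those extra constructs?**

No, because their proteins were expressed with no added residues. There was never a fusion partner to influence folding in the cell or behavior in the assay. Their ordinary comparison with wild type answers the question.

**3. What should they calculate and conclude?**

For each readout, they should subtract the kinase-dead rate from the mutant and wild-type rates, then divide the corrected mutant rate by the corrected wild-type rate. Similar rates give a ratio near one, which they should report with its spread across preparations. The substitution is tolerated under these conditions, so the tyrosine hydroxyl is unnecessary for the activities measured. Its role in living yeast is a separate question.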